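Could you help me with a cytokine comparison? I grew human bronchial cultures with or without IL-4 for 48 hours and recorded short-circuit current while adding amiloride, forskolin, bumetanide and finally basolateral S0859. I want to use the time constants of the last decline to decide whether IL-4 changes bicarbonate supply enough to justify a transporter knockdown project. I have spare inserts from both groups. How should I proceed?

IL-4 raises calcium-activated chloride currents roughly tenfold, and that could confound your comparison. S0859 causes a short rise in bronchial current that persists under CFTR block and is inhibited by CaCCinh-A01, so those channels may carry it. If IL-4 enlarges the rise, fits starting at addition could differ even with identical bicarbonate transport. The mechanism rests on limited pharmacology, so measure the rise in both groups.

1. Give spare inserts amiloride, CFTRinh-172, forskolin and bumetanide, then S0859 or vehicle. Record how long the rise lasts and where current settles.
2. Fit your existing traces to I(t) = I∞ + A·exp(−t/τ), with plateau I∞ and amplitude A, starting after the rise has ended in both groups.
3. Cross-check with apical CaCCinh-A01, provided it eliminates the rise and spares forskolin-stimulated current in each group. You can instead subtract each group's baseline-corrected control, but only if it returns to baseline, since a lasting fall is real inhibition.
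4. Base the knockdown decision on differences that survive later fitting windows. If the rise covers most of the decline, compare plateau inhibition instead.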